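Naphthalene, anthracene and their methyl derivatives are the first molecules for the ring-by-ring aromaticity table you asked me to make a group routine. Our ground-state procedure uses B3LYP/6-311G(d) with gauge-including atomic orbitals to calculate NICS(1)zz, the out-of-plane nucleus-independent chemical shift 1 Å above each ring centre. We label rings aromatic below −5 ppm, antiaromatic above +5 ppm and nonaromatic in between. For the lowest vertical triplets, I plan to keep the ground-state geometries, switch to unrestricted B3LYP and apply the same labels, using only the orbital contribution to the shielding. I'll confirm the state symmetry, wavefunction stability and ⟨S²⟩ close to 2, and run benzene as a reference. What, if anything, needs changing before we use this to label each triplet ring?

The labels are reliable only if errors are small compared with each ring's distance from the ±5 ppm boundaries.

Keeping ground-state geometries is correct for vertical triplets, and retaining only the orbital shielding isolates the response relevant to ring currents. The symmetry, stability and ⟨S²⟩ checks guard against a wrong or spin-contaminated state. A neighbouring ring's current contributes roughly a tenth or less of its own central field, a few ppm that matter only for borderline entries.

The magnetic response itself is less secure. Shielding is a balance of diatropic and paratropic terms, with the latter varying roughly inversely with the energies of rotationally allowed excitations. In the ground states those energies are large. Forming the triplet opens low-energy transitions into the vacated orbital and out of the newly occupied one, and the unrelaxed geometry tends to keep those gaps small.

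For illustration, a 0.5 eV error in a 2 eV gap changes a 40 ppm paratropic term by about 10 ppm, the entire width of the nonaromatic category. Unrestricted B3LYP describes this response from a single determinant and could plausibly overstate it by that much. A stable solution with ⟨S²⟩ near 2 does not exclude such an error.

A strongly antiaromatic ring would keep its label. However, anthracene's triplet is concentrated towards the central ring, so its outer rings may have a small net response and could change category. Benzene cannot validate that case, because its large paratropic signal survives substantial error, and its degenerate orbitals make the vertical triplet a poor single-determinant reference.

One benchmark is therefore needed before this becomes routine. Calculate NICS(1)zz for triplet naphthalene and anthracene using full π-space CASSCF with gauge-including orbitals, at the same geometries and with the same basis. Since CASSCF is also approximate, adopt B3LYP labels where the methods agree, and mark disputed rings and their methylated counterparts as unresolved.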